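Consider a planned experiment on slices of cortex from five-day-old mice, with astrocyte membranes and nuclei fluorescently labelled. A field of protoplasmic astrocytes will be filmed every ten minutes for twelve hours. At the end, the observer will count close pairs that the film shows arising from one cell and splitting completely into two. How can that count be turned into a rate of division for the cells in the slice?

Begin with what produces a close pair. In a single fixed image, it could come from a division an hour ago or from a much earlier one. This ambiguity matters in postnatal mouse cortex, where sister pairs stay common as proliferation falls, so their number cannot be read as a count of new divisions.

Here, every counted pair comes with a film of its origin. The parent is seen, the split is complete, and the event falls within a known interval. One pair therefore equals one recent division, however close the daughters remain.

Let D be the number of these events. Let T be the sum of the hours for which each astrocyte was followed, ending a parent's time at division and starting its daughters' time there. If cells divide at an average rate r, the expected number of events is r × T. The estimate is therefore r = D/T, in divisions per cell-hour. When cell number barely changes, T is approximately twelve times the starting count.

No additional proliferation marker is needed. Count the filmed pairs and report D/T.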